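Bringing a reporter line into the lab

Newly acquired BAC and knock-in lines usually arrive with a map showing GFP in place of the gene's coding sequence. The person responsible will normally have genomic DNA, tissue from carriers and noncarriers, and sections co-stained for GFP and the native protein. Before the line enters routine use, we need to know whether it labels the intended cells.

1. Postpone counting double positives. Maps can omit a short native peptide fused to GFP, and an antibody that binds it gives near-perfect overlap regardless of fidelity. Nobody knows how common this is, so check each line.

2. Examine both genotypes in single confocal planes. A nuclear antigen that fills the cytoplasm only in green cells suggests reporter detection. Include higher gain to reveal dim endogenous staining.

3. Sequence a PCR product spanning the 5′ untranslated region and GFP. Its translation shows whether residues from the immunogen remain.

4. Stain other cells expressing any fusion you find, because this tests recognition directly. Include plain GFP and omit anti-GFP in separate controls to expose bleed-through and secondary cross-reactivity.

5. If the fusion is recognized, switch to an independent cell-type marker. Pair it with GFP in carriers and native protein in age-matched noncarriers. Divide double positives by each label's total and compare groups, including an age when expression changes. This tests whether the populations agree, though it cannot match individual cells.

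6. If epitopes are absent and staining is normal, use ordinary co-staining, since the signals are independent.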